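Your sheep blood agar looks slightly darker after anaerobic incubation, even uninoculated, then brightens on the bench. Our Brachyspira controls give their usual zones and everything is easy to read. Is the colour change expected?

Yes, that is expected. Haemoglobin gives up its oxygen during anaerobic incubation and turns a darker, more purplish red, then brightens as it takes up oxygen again on the bench. It is the same difference you see between venous and arterial blood. Your uninoculated plates show that it happens without bacteria, and your controls are giving their usual zones, so there is nothing to fix.

Carry on reading the plates as you do now. If you photograph them, give each batch the same time in air so that the backgrounds match, and take any subcultures first to limit their oxygen exposure.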